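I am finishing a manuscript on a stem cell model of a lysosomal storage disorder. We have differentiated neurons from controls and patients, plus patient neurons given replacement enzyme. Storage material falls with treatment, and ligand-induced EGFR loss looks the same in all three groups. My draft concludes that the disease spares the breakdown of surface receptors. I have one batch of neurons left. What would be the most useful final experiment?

Use that batch to follow a receptor that enters cells by another route. Storage disease neurons can process EGFR normally yet fail to degrade the coxsackievirus and adenovirus receptor (CAR), which depends on lipid rafts. Enzyme can repair that defect while the EGFR curves never move.

Run both receptors in all three neuronal groups. Spare progenitors are no substitute, since they may lack the defect.

Incubate parallel wells for 15 minutes at 4°C with 200 ng/mL of either EGF or, for CAR, recombinant canine adenovirus type 2 fiber knob. Replace with ligand-free medium at 37°C. Lyse at 0, 0.5, 4 and 24 hours for EGFR and 0, 0.5 and 2 hours for CAR, after piloting these settings in control neurons. Percent remaining is 100 times the receptor-to-actin ratio divided by its baseline ratio.

Selective CAR retention would change your conclusion to a cargo-selective endolysosomal defect. Support for this pattern is limited to mucopolysaccharidosis VII, so your disorder may differ. If both receptors clear normally, name those two in your claim.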